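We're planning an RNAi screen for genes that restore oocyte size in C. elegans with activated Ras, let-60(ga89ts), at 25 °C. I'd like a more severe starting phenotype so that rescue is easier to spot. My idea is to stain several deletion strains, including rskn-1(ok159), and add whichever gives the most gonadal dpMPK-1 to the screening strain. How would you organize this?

Choosing by brightness risks erasing the phenotype you want to screen. The rskn-1 deletion adds dpMPK-1 at the loop, but it suppresses small Ras oocytes at 25 °C and makes weak mpk-1 oocytes larger at 20 °C. RSKN-1 perhaps supports the pathway's action on oocytes while also restraining MPK-1 phosphorylation.

Stain the other candidates pooled with wild type, after prelabeling each genotype with its own marker antibody. Record early pachytene, midpachytene, loop and proximal oocytes individually, and be suspicious of a single bright zone in a strain with normal oocytes.

Then put most of your effort into crossing each candidate to both let-60(ga89ts) and mpk-1(ga111ts). Measure oocytes alongside the single mutants, using one set kept at 20 °C and another moved to 25 °C for 24 hours at mid-L4. An interaction can be absent at one temperature. Wherever the images and the double mutants conflict, rank by the double mutants.

Drop rskn-1 from the shortlist, and screen with a deletion only if it actually shrinks Ras oocytes further at 25 °C.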